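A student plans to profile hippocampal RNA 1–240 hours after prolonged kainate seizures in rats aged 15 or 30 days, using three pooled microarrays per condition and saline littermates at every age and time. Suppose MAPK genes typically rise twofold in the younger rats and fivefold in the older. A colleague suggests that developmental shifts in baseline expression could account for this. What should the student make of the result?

Hippocampal gene expression does change between 15 and 30 days, and even during the ten days of sampling. That would be a serious problem if treated rats were compared with a single starting control. Here, each fold change is calculated against saline littermates of the same age, collected at the same time. Normal maturation is present in both sides of each comparison, so it cannot appear as induction by kainate.

Could a higher resting level still make the younger response look smaller? For twofold and fivefold rises to reach the same final level, the younger baseline would have to be 2.5 times higher. For them to represent the same added amount of RNA, it would have to be four times higher. An individual gene might behave that way, but a shift so large and consistent across a varied set of signalling genes is unlikely, and it would be obvious in the saline arrays already being collected.

The three pools per condition provide the replication for testing the age-by-treatment interaction on log expression at each time. Provided that the pools agree, a 2.5-fold difference in induction across many genes is substantial.

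The student should therefore read the result as a real age difference in the response: prolonged kainate seizures induce hippocampal MAPK genes more strongly, relative to their normal levels, in 30-day-old rats than in 15-day-old rats.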